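Selection plates are meant to pick out tolerant bacteria. With the oxidant diamide, however, a dose that Bacillus survives in broth can leave plates bare, probably because lone cells cannot deplete it as a whole culture does.

Earthworm tests have a comparable trap. Moisture is set at a percentage of holding capacity that suits artificial soil, but natural soils bind water in finer pores and end up too dry. Each failure comes from exporting a number beyond the material that justified it.

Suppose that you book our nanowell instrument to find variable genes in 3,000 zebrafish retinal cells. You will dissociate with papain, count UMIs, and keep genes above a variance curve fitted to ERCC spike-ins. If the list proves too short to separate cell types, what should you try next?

The spike-ins correspond to the broth or artificial soil, and your short list to the bare plate. In droplets, spike-ins can be inexplicably noisier than endogenous genes, setting a bar that real variation fails to clear. Even there, laboratories report mixed results, and in nanowells we can only suspect it.

Before paying for more cells, ask us to load wells with a uniform solution of retinal RNA plus spike-ins. Compare each gene's variance with Poisson simulations whose means are the well's endogenous total times the gene's pooled fraction. If the droplet pattern applies, genes should match closely even where spike-ins are noisier. In that case, exclude the spike-ins, abandon the fitted curve, and reselect genes against the calculated Poisson baseline.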